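Dear colleague,

Purifying a protein in denaturant is meant to deliver clean material that works once the denaturant is gone. But an apparently disordered fragment with two binding motifs may emerge with the weaker one hardly functioning, possibly because a small structure positioning it fails to re-form. You would underrate that motif.

Similarly, tidy trimers of the nerve-cell scaffold gephyrin won't hold a truncated form of their partner collybistin through chromatography in simple buffer. It takes brain lipids or bigger gephyrin clusters, probably because gephyrin must also grip itself. Each preparation has lost something that binding relied on, which brings me to your plan.

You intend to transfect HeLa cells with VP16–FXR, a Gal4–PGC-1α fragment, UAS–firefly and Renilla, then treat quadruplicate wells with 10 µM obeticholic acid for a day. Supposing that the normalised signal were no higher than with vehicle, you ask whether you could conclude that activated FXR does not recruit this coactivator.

You too would be judging a protein stripped of its working context, and that favours false negatives. PGC-1α could be your underrated motif, and FXR's dimer partner RXR your missing lipid. Nothing needs refolding here; the cells probably just make too little RXR for so much FXR. You might reject a true coactivator.

In these cells, even obeticholic acid can show no PGC-1α recruitment until RXR is cotransfected, although Gal4 provides the DNA binding. Please run wells with and without about 5 ng of unfused RXRα, at the 96-well scale, matching DNA with empty vector. Compare each mix with its own vehicle control. If induction appears, confirm that it vanishes when empty VP16 replaces VP16–FXR, and report it as recruitment in the presence of RXR.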